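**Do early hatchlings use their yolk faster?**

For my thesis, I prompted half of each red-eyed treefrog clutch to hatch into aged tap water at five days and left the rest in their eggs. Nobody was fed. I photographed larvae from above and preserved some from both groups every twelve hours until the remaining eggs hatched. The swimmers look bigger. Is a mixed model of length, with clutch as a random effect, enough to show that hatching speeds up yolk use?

**Best answer**

That model can establish a difference in length, but you need to see the guts to explain it. A hatchling with a working mouth may graze biofilm or swallow debris in water that looks spotless. Two days can be enough for it to fill its gut and defecate while siblings out of water are still full of yolk. Faster yolk use can happen alongside this, and length cannot separate the two.

Turn every specimen from both treatments belly up under a dissecting microscope, and cut open any you cannot see into. Photograph each, and give it separate scores for yolk, foreign material and feces, using the unhatched siblings as your reference.

Then compare the timing. If the hatchlings are already longer and have less yolk before anything foreign appears, those samples support your interpretation. If they pull ahead only afterward, report greater growth in water, with yolk use and incidental feeding both as possible causes.

How much such feeding adds to growth is unmeasured, so a full gut does not prove that food made the difference.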